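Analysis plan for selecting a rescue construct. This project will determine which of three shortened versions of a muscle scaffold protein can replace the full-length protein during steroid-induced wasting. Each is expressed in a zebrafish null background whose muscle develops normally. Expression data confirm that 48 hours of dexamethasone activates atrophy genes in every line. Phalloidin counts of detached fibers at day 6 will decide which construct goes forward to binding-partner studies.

Rescue can be judged only if nulls differ from wild types. With direct fixation, even a useless construct could appear successful, since weak fibers may stay attached in inactive larvae. All lines will therefore finish treatment by swimming unanesthetized at 39 °C for 60 minutes, immediately before anesthesia and fixation, alongside vehicle and unheated controls.

Because this duration is provisional, a pilot will verify slight tearing in treated wild types and nearly none with vehicle. We will rank constructs by blinded counts under heat challenge only if swimming is comparable and treated nulls fare worse than treated wild types.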